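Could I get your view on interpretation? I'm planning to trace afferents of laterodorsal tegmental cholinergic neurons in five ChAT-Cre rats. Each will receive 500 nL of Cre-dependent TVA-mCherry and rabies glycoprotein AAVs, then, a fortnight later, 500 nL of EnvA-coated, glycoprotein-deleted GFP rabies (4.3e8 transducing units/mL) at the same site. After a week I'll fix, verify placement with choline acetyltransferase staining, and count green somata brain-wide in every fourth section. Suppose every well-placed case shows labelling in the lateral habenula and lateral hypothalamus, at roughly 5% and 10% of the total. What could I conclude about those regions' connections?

The interpretation depends on rabies entering only Cre-expressing cholinergic neurons and then crossing one synapse. The first risk is entry without TVA, which could label habenular or hypothalamic neurons directly through their axons in the tegmentum. However, mammalian neurons lack a functional EnvA receptor, so this route mainly requires contaminating particles that retain the native rabies coat. The injection contains about 200,000 transducing units, and a properly pseudotyped stock should yield few such infections. If the total count is in the thousands, shares of 5% and 10% represent a hundred or so neurons and upwards per region. Explaining those in every animal would require a substantially faulty stock.

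A related risk is trace Cre-independent TVA expression, since very little receptor permits infection. This mostly produces green cells near the injection. Leaked glycoprotein is generally insufficient for onward spread, so it could inflate the local count and shift the percentages, but is unlikely to create substantial forebrain labelling. The same injections in a Cre-negative rat would measure both backgrounds.

Finally, 500 nL could reach neighbouring cholinergic cells, particularly in the caudal pedunculopontine nucleus. These would have to form a sizeable part of the starter population to account for the result. The planned staining addresses this, provided that well placed means the mCherry and GFP double-positive cells are ChAT-positive and concentrated within the laterodorsal tegmental nucleus.

The supported conclusion is therefore that neurons in both the lateral habenula and the lateral hypothalamus provide direct, monosynaptic input to laterodorsal tegmental cholinergic neurons, with the hypothalamus contributing about twice as many labelled cells. The percentages describe shares of labelled input neurons, which also depend on tracing efficiency. They do not establish synaptic strength, whether the inputs excite or inhibit, or whether they prefer cholinergic cells over their neighbours.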